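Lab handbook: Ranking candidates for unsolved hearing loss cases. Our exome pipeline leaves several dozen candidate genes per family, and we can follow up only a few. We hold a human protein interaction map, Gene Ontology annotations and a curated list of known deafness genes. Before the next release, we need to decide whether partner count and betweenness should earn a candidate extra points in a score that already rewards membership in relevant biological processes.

1. Tally the known genes' broad processes. Processes occupy characteristic network positions, so random or degree-matched controls could make you reward function twice.
2. Draw equally many annotated non-disease genes, so counts are comparable.
3. Propose random single-gene swaps, accepting those that reduce the summed squared differences in process counts, until improvement stops. Filling processes separately fails because genes belong to several.
4. Repeat independently for 1,000 sets to capture chance variation.
5. Award points only for features that still distinguish deafness genes, since the others may merely restate function.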